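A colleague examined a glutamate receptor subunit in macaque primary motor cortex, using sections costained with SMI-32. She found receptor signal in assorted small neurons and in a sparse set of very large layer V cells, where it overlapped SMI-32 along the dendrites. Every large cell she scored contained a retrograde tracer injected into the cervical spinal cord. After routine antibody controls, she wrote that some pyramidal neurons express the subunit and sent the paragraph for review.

Her conclusion is sound. Sparse overlap with SMI-32 misleads when that stain is the only reason for calling large cells pyramidal, because it also picks up some multipolar neurons that are probably local interneurons. Here the scored cells carried tracer back from the spinal cord. That identifies them as corticospinal neurons, a pyramidal class, and excludes local interneurons regardless of SMI-32. An extra principal-cell stain is unnecessary. She should keep the sentence, mention the tracer in the legend and proceed with her analysis.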